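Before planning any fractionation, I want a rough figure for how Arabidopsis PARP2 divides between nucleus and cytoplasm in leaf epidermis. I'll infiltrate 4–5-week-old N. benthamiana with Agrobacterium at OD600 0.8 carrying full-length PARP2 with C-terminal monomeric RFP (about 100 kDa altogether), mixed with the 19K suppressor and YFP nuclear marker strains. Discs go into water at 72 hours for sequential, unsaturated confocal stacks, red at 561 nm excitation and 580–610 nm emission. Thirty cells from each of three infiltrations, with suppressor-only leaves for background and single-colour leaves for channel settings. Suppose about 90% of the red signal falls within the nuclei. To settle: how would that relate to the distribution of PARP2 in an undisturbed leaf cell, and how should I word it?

My first thought is that three days of suppressor-boosted expression in another species could saturate nuclear import or chromatin binding sites. Saturation would mostly leave extra protein in the cytoplasm, though, so it is a poor explanation for strong nuclear accumulation. At 100 kDa the fusion diffuses through nuclear pores very poorly, and any clipped RFP would also add cytoplasmic signal. Overwhelming a cytoplasmic anchor could work the other way, but I have no reason to propose one for a DNA-repair enzyme.

I worry more about overlooking dim cytoplasm spread thinly around a huge vacuole. If its volume is roughly ten times that of the nucleus, a 90:10 split makes it about ninety times dimmer, so background subtraction matters. Still, if I missed half of it, the true nuclear share would be about 82%. I would have to miss nearly nine tenths to reach an even split, which seems unlikely with whole-cell stacks and suppressor-only backgrounds.

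I would therefore expect native PARP2 to be predominantly nuclear too, and plan the fractionation accordingly, without treating 90% as its measured value. I would write: "Transiently overexpressed Arabidopsis PARP2-RFP was predominantly nuclear in N. benthamiana epidermis (about 90% of background-corrected cellular fluorescence at 72 hours), consistent with a mainly nuclear native protein."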